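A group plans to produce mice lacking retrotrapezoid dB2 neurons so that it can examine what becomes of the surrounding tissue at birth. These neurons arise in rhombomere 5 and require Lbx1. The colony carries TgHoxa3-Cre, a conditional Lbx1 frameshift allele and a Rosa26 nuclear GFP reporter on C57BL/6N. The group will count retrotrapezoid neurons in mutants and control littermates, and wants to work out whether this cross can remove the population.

A hasty verdict would reject this cross because TgHoxa3-Cre does not cover all of r6, and would spend months replacing a driver that does the job. Following the path from recombination to cell loss shows why.

A conditional mutation acts only in cells that have expressed Cre and in their descendants. Let p be the share of a population born inside the driver's territory, and let e be the efficiency with which the gene is disabled there in time to affect development. If the cells themselves require that gene, the expected fraction lost is p × e, and the fraction remaining is 1 − (p × e).

Surviving neurons can thus reflect incomplete territory even when recombination within it is efficient. This is the danger when TgHoxa3-Cre is used to exclude an r5/r6 origin or function. At E11.5 it reaches only part of r6, so p can be near zero for a population born in that segment. Such a question requires verified full coverage, as MafB-Cre provides.

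Here the targets arise in r5, which TgHoxa3-Cre covers. The value of p is therefore effectively 1, and the fraction remaining reduces to 1 − e. Extending recombination through the rest of r6 adds no target cells. In keeping with this, either driver eliminates retrotrapezoid neurons when combined with the conditional Lbx1 mutation.

The ordinary procedure follows.

1. Breed TgHoxa3-Cre conditional mutants with control littermates, and genotype every pup.
2. Examine the pups at delivery, as for any mutation that could affect breathing.
3. Collect matched sections through the retrotrapezoid region, and identify the neurons by position and Phox2b staining.
4. Count them in each animal, and calculate loss as 1 − (mean mutant count ÷ mean control count).
5. Examine the surrounding tissue in adjacent sections.

The group should go ahead with TgHoxa3-Cre.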